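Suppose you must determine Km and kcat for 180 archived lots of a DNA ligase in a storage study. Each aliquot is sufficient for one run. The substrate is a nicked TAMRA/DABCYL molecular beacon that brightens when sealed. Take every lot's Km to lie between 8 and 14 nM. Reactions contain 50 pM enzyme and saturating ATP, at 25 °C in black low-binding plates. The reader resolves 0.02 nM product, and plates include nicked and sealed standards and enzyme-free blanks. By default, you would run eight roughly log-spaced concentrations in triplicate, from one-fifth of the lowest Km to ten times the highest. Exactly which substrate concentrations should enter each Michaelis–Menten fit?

My default range runs from 8/5 = 1.6 nM to 10 × 14 = 140 nM, so eight log-spaced points differ by a factor of about 1.9. That covers 17–95% of Vmax when Km is 8 nM and 10–91% when it is 14 nM. Both parameters are well constrained, provided the rates at each end are trustworthy, and with one run per aliquot I need to settle that now.

At the bottom, 50 pM enzyme is only about 3% of the substrate, and the fraction of substrate actually bound is below 1%, so I need no tight-binding correction. Ten percent conversion gives 0.16 nM product, eight times the reader's resolution, which is adequate for an initial slope in triplicate. Low-binding plates limit losses to the walls.

At the top, I would be in trouble if fluorescence stopped tracking product. Unreacted beacon carries two chromophores, and if they absorbed enough light, the high points would be depressed, mimicking early saturation and lowering both Km and kcat. But even a generous combined extinction coefficient of 150,000 per molar per centimeter gives an absorbance of only about 0.01 at 140 nM over a half-centimeter path. That costs a percent or two of signal. The solution is also far too dilute for quenching between separate beacons, while the standards and blanks account for residual nicked-beacon fluorescence and drift.

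Could excess DNA inhibit the ligase? That can happen, but nothing here points to it at 140 nM of a short substrate, and it would be a poor trade to discard my best information about Vmax on that speculation. Initial rates keep product inhibition small, and saturating ATP keeps the cofactor from becoming limiting.

I see no appreciable risk that warrants trimming or shifting the range. I will fit all eight concentrations for every lot, in triplicate: 1.6, 3.0, 5.7, 11, 21, 39, 74 and 140 nM.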